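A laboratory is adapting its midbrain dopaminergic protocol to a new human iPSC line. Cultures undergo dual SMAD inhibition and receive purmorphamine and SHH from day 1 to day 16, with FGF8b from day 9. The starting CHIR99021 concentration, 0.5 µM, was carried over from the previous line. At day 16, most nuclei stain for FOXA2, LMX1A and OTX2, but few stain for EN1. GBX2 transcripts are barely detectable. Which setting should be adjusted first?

Titrate the starting CHIR concentration upward. Abundant OTX2 with little EN1 suggests floor plate that is too anterior, and lines differ in how much WNT activation they need to reach a caudal midbrain identity.

Similar staining can arise when purmorphamine is withdrawn after about a week, because FOXA2 becomes widespread while EN1 can still benefit from Hedgehog stimulation. These cultures, however, received both Hedgehog agonists through day 16. There is no early withdrawal to correct, so the ordinary WNT adjustment is the right first move.

Set up parallel wells at, for example, 0.5, 0.65, 0.8 and 1.0 µM CHIR, keeping the other factors and the harvest day fixed. Look for a dose at which OTX2 transcripts dip modestly without induction of GBX2. Then count EN1/LMX1A double-positive cells as a fraction of all nuclei, and confirm that FOXA2 is preserved. Because anterior hindbrain also expresses EN1, accept a dose only if the positive cells retain OTX2 and KROX20 stays low. Repeat the chosen condition in independent differentiations before adopting it.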